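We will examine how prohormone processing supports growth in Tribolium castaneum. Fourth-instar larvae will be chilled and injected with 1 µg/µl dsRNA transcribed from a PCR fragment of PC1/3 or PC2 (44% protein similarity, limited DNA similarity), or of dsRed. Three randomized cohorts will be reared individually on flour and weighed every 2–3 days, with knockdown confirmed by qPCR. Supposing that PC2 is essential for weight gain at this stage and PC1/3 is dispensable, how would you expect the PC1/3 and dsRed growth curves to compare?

Injected long dsRNA works best in animals that take it up from the haemolymph, spread the response between tissues and sustain it through moults. Tribolium larvae have these properties and are a standard system for the method, so knockdown should reach the neuroendocrine cells and persist through much of larval growth.

The main risk is that the PC1/3 fragment also silences PC2 or another essential gene, making a dispensable enzyme look necessary. This generally requires near-perfect matches of roughly 20 nucleotides, and enough of them to deplete the unintended transcript substantially. Protein similarity of 44% with limited DNA similarity makes that unlikely. A sequence search and measurement of both transcripts in the planned qPCR would readily check it. Chilling and injection may briefly slow feeding, but the dsRed larvae receive the same treatment, so this should not separate the curves.

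Under the stated supposition, the PC1/3 and dsRed curves should essentially overlap. Both should rise steadily after any brief injection lag, reach similar peak weights at similar times, and level off or dip before pupation, while PC2 larvae fall behind or stall. With knockdown confirmed, this would indicate that normal PC1/3 expression is unnecessary for weight gain at this stage.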